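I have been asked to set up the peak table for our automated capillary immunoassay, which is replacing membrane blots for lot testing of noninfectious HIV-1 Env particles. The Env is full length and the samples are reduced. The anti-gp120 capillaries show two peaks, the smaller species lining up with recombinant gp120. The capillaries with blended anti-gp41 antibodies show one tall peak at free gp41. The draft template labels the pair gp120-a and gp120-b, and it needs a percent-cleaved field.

Those labels would make every lot read as fully cleaved. A capillary depends on antibody recognition just as a membrane does, and a blend that detects free gp41 well may overlook gp160. I will rename the larger species putative gp160. Little is known about how widely this happens, so I need to test our material.

After checking our strain for the epitope, I will run 2F5, which binds the membrane-proximal external region. The blot concentration of 2 µg/ml will need retitrating here. Env-free particles and a matched load of known gp160 go in the same run. A small specific peak at the larger species, with none at gp120, supports precursor. A flat trace means nothing if the gp160 control is also flat.

I will also digest denatured, reduced sample to completion with PNGase F. Two anti-gp120 products, nominally 60 and 90 kDa, would support precursor, but capillary sizing differs, so I will match them to digested standards.

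If the assignment holds, the field becomes 100 × gp120/(gp120 + gp160), using baseline-corrected anti-gp120 areas within the linear range and marked as approximate.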